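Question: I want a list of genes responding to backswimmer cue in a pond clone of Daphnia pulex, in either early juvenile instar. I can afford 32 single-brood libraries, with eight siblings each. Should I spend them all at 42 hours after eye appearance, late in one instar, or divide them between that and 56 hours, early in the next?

Best answer: The first option stakes everything on a moment of rapid internal change. At such moments, a small lead or lag produces a large difference between samples of equal age. At 42 hours, only some broods may have reached premolt, and if those are mainly controls, the cue will seem to repress premolt genes.

Divide them. Postmolt samples appear less prone to this, although the evidence is from one clone and your timing may differ.

Late in an instar, accurately timed broods can separate into molt sub-stages that overshadow predator cue and land lopsidedly across treatments. Read the premolt markers kkv and nvd1 in every library. Where they show a split, compare within sub-stages replicated in both treatments, and otherwise exclude nothing. Combine the markers into a phase score, regress it on sampling stage, and use the residuals as a covariate when testing cue within each stage.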